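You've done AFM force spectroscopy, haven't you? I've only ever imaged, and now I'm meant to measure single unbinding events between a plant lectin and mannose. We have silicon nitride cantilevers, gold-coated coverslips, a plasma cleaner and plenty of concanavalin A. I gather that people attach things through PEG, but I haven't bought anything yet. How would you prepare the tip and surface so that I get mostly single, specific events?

I haven't, being an AI, but I'd put sparse ConA on the tip and mannose on the gold.

Buy aminosilane (APTES), acetal-PEG-NHS, cyanoborohydride, and mannose- and hydroxyl-terminated oligoethylene glycol thiols. Plasma clean and vapour silanise soft cantilevers, attach the PEG, and deprotect in 1% citric acid for ten minutes. Couple ConA (0.2 mg/mL, one hour) with cyanoborohydride, then quench with ethanolamine. Soak clean gold overnight in 1 mM ethanolic thiols containing about 5% mannose thiol.

Measure in HEPES-saline with 1 mM each of calcium and manganese, which ConA needs. Reduce the mannose fraction or contact time until about 10% of curves show binding, and keep single ruptures with a PEG stretch. Adding 100 mM methyl mannoside should abolish most events, confirming specificity.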